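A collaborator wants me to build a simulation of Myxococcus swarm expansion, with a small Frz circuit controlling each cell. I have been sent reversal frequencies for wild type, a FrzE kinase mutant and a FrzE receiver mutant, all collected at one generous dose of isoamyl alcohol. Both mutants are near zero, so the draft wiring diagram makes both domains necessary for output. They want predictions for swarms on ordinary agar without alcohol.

I will request rates from zero stimulus through the wild-type plateau before wiring anything. The receiver is a brake whose loss raises reversals at low stimulus but nearly eliminates them at high stimulus, so the draft would get alcohol-free behavior backward. I also need the receiver mutant with the amplifier frzZ deleted. Restored high-dose reversals would indicate excess signal, while too little signal predicts no rescue. If rescue holds, my signal-to-reversal function must rise and then fall. I will keep that function empirical, because the mechanism is unsettled.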